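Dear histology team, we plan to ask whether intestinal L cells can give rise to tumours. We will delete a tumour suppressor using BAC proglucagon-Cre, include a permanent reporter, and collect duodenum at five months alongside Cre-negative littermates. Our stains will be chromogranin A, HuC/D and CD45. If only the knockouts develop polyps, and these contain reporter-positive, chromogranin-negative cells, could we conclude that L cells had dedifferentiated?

Thank you for asking early. Your argument would rest on one label having only one source. Labels are often shared by populations left off the original list, whose behaviour then gets attributed to the familiar cell. In fly embryos, the marker Eagle supposedly identifies four neural stem cells per half-segment, but the thorax has a fifth that is easily mistaken for its neighbour.

In your polyps, any other recombined lineage would look like L cells that had lost their hormone. Your endocrine, neuronal and leukocyte stains could all be negative in those cells, seemingly supporting dedifferentiation.

You couldn't draw that conclusion, because this driver also labels hormone-negative mesenchymal cells that appear in villus cores after birth. They can apparently drive polyps when Lkb1 is deleted. Whether they come from epithelium or from mesenchymal precursors that briefly express Cre is unknown. Please order GLP-1, vimentin and α-smooth muscle actin instead, and make the lamina propria a primary scoring compartment in both knockouts and age-matched Cre-positive reporter controls. Test expression and recombination of your gene in separated epithelium and stroma. If both express it, confirm the phenotype with an epithelium-restricted driver before implicating L cells.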